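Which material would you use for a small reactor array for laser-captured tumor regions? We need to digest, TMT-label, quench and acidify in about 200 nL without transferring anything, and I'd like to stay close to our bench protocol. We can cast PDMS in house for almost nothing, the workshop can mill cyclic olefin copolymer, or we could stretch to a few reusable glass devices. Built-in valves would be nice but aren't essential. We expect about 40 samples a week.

I'd use milled cyclic olefin copolymer. It tolerates acetonitrile and dilute acid, takes up very little water or TMT, and is cheap enough to discard at 40 samples a week.

Make open wells about 1 mm across, holding roughly 500 nL, so you can confirm that each tissue piece has landed. They also vent the carbon dioxide released if you acidify TEAB, letting you keep your bench chemistry. You will need a nanoliter dispenser.

Ask for smooth, tapered wells, wash them with isopropanol and water, and include 0.02 to 0.05% dodecyl maltoside to limit adsorption. Evaporation will be your main difficulty, so dispense near the dew point and incubate under a gasketed lid in a humid box.

- Glass is better if you need top imaging quality or the milled finish proves rough, but it needs surface treatment, cleaning and carryover blanks.
- PDMS makes sense if you lack a dispenser and need valves for metering. It loses water and acetonitrile and absorbs small molecules, and closed chambers trap gas. Hydroxylamine followed by formic acid can also cause bubbles and darkening in PDMS, so quench with 50 mM Tris final, pH 8, for an hour, and check that a blank chip stays clear after acidification.

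Before ordering a batch, take a few nanograms of lysate through one prototype, checking volume loss, recovery and labeling above 95%. For tissue capture, preload each well with a DMSO droplet to catch the piece, then dry it off before lysis.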